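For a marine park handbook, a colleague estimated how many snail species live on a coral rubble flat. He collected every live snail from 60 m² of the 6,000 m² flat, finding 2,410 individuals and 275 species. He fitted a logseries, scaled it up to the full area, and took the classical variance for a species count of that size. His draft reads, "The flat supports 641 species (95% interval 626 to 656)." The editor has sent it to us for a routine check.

Replace the interval with roughly 580 to 705, calculated from the counts and areas actually surveyed. The classical variance approaches a fixed value, α ln 2, and has no way of registering that only a hundredth of the flat was searched. His implied standard error of about 7.4 is less than a quarter of the appropriate one, even if the logseries is exactly right.

The revision goes as follows.

First, return to the raw inputs, which are s = 275 species, n = 2,410 snails, a = 60 m² searched and A = 6,000 m² in all.

Second, document the fit with a chi-squared test, or a cumulative-distribution test adjusted for discrete data. Species found once should be about twice as numerous as those found twice.

Third, recover the parameters. The equation s = α ln(1 + n/α) yields α ≈ 80, so ω = aα/n ≈ 1.99 and S = α ln(1 + A/ω) ≈ 641, as he found.

Fourth, and most importantly, change the variance to

Var(S) ≈ U + (U/α − X + x)² × α/(s/α − x),

where U = S − s = 366, x = a/(a + ω) ≈ 0.968 and X = A/(A + ω) ≈ 1. The undetected species supply 366, and the imprecise parameters supply about 670 more. The square root of the sum is 32, and multiplying by 1.96 gives a margin of 63.

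Fifth, simulate the survey repeatedly. Each of the S species is detected with probability p = ln(1 + a/ω)/ln(1 + A/ω), and each detected species receives k ≥ 1 individuals with probability proportional to xᵏ/k. After refitting, close to 95% of intervals should include S.

Finally, the handbook should say "if the logseries holds across the flat". A good local fit cannot prove that, patchiness is left out, and the approach has been checked in the field only up to twice the area sampled.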